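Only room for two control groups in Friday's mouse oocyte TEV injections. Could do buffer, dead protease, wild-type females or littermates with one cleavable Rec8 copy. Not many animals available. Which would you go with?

I'd use dead protease and wild-type females, assuming your experimental oocytes carry only cleavable Rec8.

- Inject dead protease into oocytes from your experimental females. This controls for injection damage, the injected material and any cohesion weakness in the engineered line, without needing extra mice.
- Inject active TEV into wild-type oocytes, matched for age and background. This tests whether the effect requires the cleavage sites, and one or two females should do for a first run.

I'd skip the littermates with one cleavable copy. TEV will cut part of their cohesin, which isn't appreciably replaced in arrested oocytes, so they could show real cohesion loss even if one gene copy is normally enough. How well a wild-type copy protects varies between systems, so test them later as a partial-loss group, comparing active and dead TEV. Buffer adds little beyond dead protease, but is the substitute if that prep isn't ready.

On Friday, split each experimental female's oocytes between active and dead TEV, aiming for 15 to 20 scorable cells per group. Match concentration, injection volume and time before release from arrest, and alternate groups through the session. Score chromosome separation blind and record the donor, since you'll need about three females per genotype across repeats.

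If there are a few spare oocytes, leave them uninjected in a neighbouring drop. They'll help you tell a culture problem from injection damage.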